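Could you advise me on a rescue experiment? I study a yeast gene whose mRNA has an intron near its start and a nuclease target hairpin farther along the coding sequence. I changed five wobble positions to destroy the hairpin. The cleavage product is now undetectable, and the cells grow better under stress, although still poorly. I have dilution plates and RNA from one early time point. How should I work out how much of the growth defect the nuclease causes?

The usual calculation equates rescue with the nuclease's contribution, but it assumes your five changes added nothing. They may have created a splice acceptor, replacing cleavage with spliceosome-mediated decay and making the nuclease look less important.

Start by reading across the changes for a new pyrimidine, adenine and guanine in succession, especially behind a branch point and pyrimidine-rich stretch.

Put most effort into strains. Remove a few codons from the hairpin tip, keeping the frame, and verify protein function and loss of cleavage. Then inactivate the 5′ splice site in the wild type and both mutants. If your wobble mutant trails the deletion but catches up once that site is gone, while the site mutation alone barely helps, added splicing is the likely explanation.

Amplify cDNA from before the donor to beyond the edit and native acceptors, ideally in a nuclear exosome mutant, and sequence extra bands. Include later samples and several stress levels, because this decay can pause temporarily.

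Finally, measure growth rates using an allele free of new junctions. Nobody knows how common this artifact is, so yours may pass.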